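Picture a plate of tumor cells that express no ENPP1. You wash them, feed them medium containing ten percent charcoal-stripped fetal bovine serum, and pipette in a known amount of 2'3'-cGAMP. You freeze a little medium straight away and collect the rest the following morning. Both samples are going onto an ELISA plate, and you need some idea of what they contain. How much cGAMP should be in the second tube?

Most of what you put in. Many of you will have answered almost none, reasoning that serum carries ENPP1, that ENPP1 is a protein, and that charcoal takes out small greasy molecules. Yet keeping the bulk of the protein does not mean keeping every enzyme working. Stripped serum can lack the ability to hydrolyze cGAMP. With no active ENPP1 coming from the cells either, the usual route of destruction is absent.

This matters at the bench. Your dilution factor is the concentration you expect divided by the midpoint of your standards, so both tubes get the same dilution. Bet on near-total loss, and you may load a sample ten or more times too concentrated.

Now, this rests on observations with one commercial product, and they do not tell us why the activity is missing. Whenever you open a new lot, incubate spiked medium without cells and divide the final reading by the initial one. You want a value close to one. And never carry this expectation over to ordinary serum or blood.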